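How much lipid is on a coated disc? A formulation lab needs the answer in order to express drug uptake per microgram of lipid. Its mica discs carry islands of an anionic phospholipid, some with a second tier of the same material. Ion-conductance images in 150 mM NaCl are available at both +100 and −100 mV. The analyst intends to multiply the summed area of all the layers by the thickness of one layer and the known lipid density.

A scanning pipette keeps its widest gap over nearly uncharged surfaces and moves closer as charge grows in either direction. Apparent height is true thickness plus the gap over the feature minus the gap over its surroundings.

**Why might the mean of the two island heights give the wrong mass?**

Switching polarity only mirrors the gap's dependence on charge, approximately, so the peak survives averaging. Lipid and mica are both negative but need not be equally so. Both readings can be too small, and an error of a nanometre or two changes the mass by tens of percent.

**How should the analyst obtain the thickness?**

Measure the rise from the first tier to the second, where matching charges make the gaps equal, and multiply that by area and density. If the bottom tier might differ in thickness, measure it by atomic force microscopy at roughly 100 pN.

**What is the second polarity good for?**

Subtracting the levelled, aligned images removes thickness and leaves a nearly linear map of charge contrast. The chosen step should be invisible there, confirming that its two surfaces match.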